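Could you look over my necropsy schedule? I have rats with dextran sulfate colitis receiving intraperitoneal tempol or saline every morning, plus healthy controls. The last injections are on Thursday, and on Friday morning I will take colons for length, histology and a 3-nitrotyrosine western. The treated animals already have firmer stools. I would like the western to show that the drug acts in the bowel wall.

Collect the colon for your western about 30 minutes after an injection. Tempol is short-acting, and in inflamed mouse skin its suppression of nitrotyrosine is gone by the next day, even when the disease improves. Friday's blot could therefore look negative in rats that benefited.

That timing rests on limited evidence from another species and tissue, so pilot it with collections at 30 minutes, a few hours and just before the next dose is due. Include saline controls at each time.

For the main experiment, add a Friday injection, or use separate rats if a fresh dose might disturb your other measurements. Stagger both tempol and saline animals so that all wait equally long, and snap-freeze the same colon segment immediately.

Extract in 2% SDS with protease inhibitors, run about 50 µg, and normalize each entire lane to a loading control. Verify that colitis raises the signal above healthy levels before testing tempol against saline, and state the interval beside every result.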